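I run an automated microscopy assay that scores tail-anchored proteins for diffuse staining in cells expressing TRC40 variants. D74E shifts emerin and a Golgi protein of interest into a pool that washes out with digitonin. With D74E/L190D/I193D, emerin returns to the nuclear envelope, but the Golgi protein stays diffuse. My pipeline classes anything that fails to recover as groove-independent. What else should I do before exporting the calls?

Hold that call, because the aspartate groove may still be trapping your protein. It releases ordinary clients but retains golgins with a central transmembrane histidine, so inspect your protein's segment. Then image D74E/L190K/I193K cells at matched bait expression, repeating the washout. Recovery with lysines suggests charge-sensitive groove binding, while persistent diffuse staining with both mutants suggests another mode. Confirm with pull-downs normalized to bait, since staining measures binding indirectly. The histidine clue comes from only a few related golgins, so if one is present, mutate it to test its role.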